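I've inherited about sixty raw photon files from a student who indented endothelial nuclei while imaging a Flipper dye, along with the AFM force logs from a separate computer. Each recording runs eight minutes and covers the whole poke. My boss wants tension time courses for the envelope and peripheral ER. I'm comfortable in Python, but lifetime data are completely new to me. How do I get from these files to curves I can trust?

Get one recording working, then batch the rest.

1. Read the photons with ptufile or tttrlib and bin into roughly five second frames.
2. Align the clocks using a shared trigger or visible contact, checking against retraction in every file.
3. Track envelope and peripheral ER masks through the poke, excluding the probe.
4. Pool each region's photons, aiming for 10,000 per time point.
5. Fit a biexponential with background and instrument response (ask your facility) by Poisson likelihood, taking the intensity-weighted mean lifetime. If fits are unstable, use PhasorPy.
6. Subtract each baseline and plot alongside force.

Look for flat baselines and responses that survive shifting the masks by a pixel. Check which tip was used, since withdrawing a pyramid after deep indentation may add stress and raise lifetime further, so that rise alone needn't mean misaligned clocks. Report lifetime change, since longer Flipper lifetimes suggest higher tension but also reflect lipid composition.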